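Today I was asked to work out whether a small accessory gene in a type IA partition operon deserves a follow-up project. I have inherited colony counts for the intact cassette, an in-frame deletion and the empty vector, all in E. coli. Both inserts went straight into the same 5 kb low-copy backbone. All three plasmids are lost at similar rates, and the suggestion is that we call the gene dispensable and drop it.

Ordinarily I would compare deletion with wild type, but that says nothing when wild type itself fails to stabilize. ParB spreading may be silencing the backbone in both. I will reclone each cassette between symmetric, high-affinity lac operators, with backbone genes outside, and grow without inducer. Crucially, the backbone gets lacIq, because operators need abundant bound LacI to block ParB. Since this fix is only lightly tested, I will include empty vectors and versions lacking lacIq. I can judge the accessory gene once the intact cassette clearly outperforms its matched empty vector.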